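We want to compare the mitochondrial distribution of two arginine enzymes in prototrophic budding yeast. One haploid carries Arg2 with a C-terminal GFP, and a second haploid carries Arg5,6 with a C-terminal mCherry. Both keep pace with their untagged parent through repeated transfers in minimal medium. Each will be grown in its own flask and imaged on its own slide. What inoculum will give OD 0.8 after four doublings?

Growth without arginine reflects the enzymes present within each cell. When one cell carries C-terminal tags on both Arg2 and Arg5,6, arginine synthesis can fail although each tag alone is harmless. Here each cell carries only one tag, so the existing growth measurements describe exactly the strains to be imaged, and the ordinary calculation holds.

Each doubling multiplies the density by two, so after n doublings, final OD = starting OD × 2^n. Rearranging gives starting OD = 0.8 / 2^4 = 0.05. Inoculate each flask of minimal medium at that density and image as planned.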